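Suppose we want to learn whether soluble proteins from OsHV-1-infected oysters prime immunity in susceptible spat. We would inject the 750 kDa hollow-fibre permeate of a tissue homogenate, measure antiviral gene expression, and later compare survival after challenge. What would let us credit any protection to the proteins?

Dose equals feed concentration times fraction passing times volume injected. About 5% of genomes pass, so six million per injection becomes 300,000, and such permeate kills spat. The virus may cross unusually wide pores or a small leak. Apparent priming could thus reflect infection.

Try 750 kDa followed by 500 kDa, using undiluted homogenate. Compare feed, retentate and permeate by qPCR at their starting volume. Inject 100 µl of permeate beside feed and seawater controls, track survival, and assay survivors for virus. Begin priming only with permeate that proves noninfectious.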